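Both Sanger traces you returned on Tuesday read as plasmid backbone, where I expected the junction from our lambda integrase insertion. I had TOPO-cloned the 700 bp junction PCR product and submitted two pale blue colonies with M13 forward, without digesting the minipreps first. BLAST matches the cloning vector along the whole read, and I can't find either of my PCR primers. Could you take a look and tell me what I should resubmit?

Please resubmit clones with a confirmed insert, or send the purified PCR product itself. From your description, both colonies were almost certainly empty vector, since M13 forward should reach one of your primers within roughly the first 100 to 150 bases. Pale blue colonies can carry inserts, but a 700 bp insert usually gives white ones. To confirm, find the cloning site in your reads and see whether its two flanks join directly.

If your PCR gives one clean band, direct sequencing is quickest. Column-purify it and send about 15 microliters at 10 to 20 ng per microliter, with each PCR primer separately at 5 micromolar. Gel-purify if there are extra bands. The junction should lie at least 50 bases from the sequencing primer.

If the product is weak or reads as a mixture, screen eight to twelve white colonies with M13 forward and reverse. Positives should give about 900 bp, against roughly 200 bp for empty vector. With pCR2.1 or pCRII, an EcoRI digest also releases the insert. Send three positive minipreps at about 100 ng per microliter for reads in both directions.

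If none is positive, reclone fresh product and check that your polymerase suits the kit. Proofreading enzymes leave blunt ends, so for TA cloning, purify the product and A-tail it with Taq and dATP for 15 minutes at 72°C.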